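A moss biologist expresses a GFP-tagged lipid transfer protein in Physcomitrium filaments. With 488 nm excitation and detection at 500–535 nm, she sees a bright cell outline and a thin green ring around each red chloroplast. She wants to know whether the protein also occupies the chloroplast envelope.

Each green pixel sums photons from GFP and native emitters. Although chlorophyll peaks in the red, chloroplasts also emit green autofluorescence, sometimes as an outline. Thus, ring intensity = GFP + autofluorescence, and one intensity cannot determine two unknowns, whatever the shape.

Separating them requires a property in which they differ. GFP's fluorescence lifetime is typically 2–3 ns, while the background's is usually shorter. She should therefore compare green-channel lifetimes at the ring, the labeled cell outline and the chloroplast interior, or unmix spectra against GFP and untransformed moss. Envelope assignment must wait until the ring shows GFP's signature.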